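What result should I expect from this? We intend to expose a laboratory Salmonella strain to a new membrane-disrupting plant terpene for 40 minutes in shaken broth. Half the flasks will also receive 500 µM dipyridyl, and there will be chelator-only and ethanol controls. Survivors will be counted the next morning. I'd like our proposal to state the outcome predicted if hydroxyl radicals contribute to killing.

You are forecasting a combination from what each ingredient does separately. That is unreliable when both disturb the same cell, because one can alter the conditions that make the other protective.

Dipyridyl is meant to withhold iron from radical chemistry, but your terpene may change how cells respond to losing that iron. If the proposal promises rescue whenever radicals matter, flat or falling survival would commit you to rejecting a hypothesis that might be true.

I can't give you the direction, as results across labs are mixed. Dipyridyl can protect Salmonella from eugenol. Yet in E. coli, a dose with no lethality of its own can push up a membrane-active compound's radical signal, DNA damage and killing. Perhaps chelation worsens an iron shortage, but that is untested. Your terpene has to be checked directly.

Predict that survival should improve provided the chelator lowers the radical signal in terpene-treated cells, and state that failure to rescue is otherwise inconclusive. To find out, run ethanol and terpene with 0, 250 and 500 µM dipyridyl in three independent cultures, adding hydroxyphenyl fluorescein cytometry and unstained controls to your counts. Even if you get protection, compare killing and fluorescence aerobically and anaerobically with no chelator present.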